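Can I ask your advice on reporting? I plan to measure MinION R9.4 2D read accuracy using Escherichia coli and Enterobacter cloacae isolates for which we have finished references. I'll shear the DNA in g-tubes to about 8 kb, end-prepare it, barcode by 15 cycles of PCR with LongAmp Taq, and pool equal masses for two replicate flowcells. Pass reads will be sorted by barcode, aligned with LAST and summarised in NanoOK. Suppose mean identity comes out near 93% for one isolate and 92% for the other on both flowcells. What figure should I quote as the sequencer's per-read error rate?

Your identities imply 7 to 8% disagreement with the references, so the question is how much arose before the DNA reached the pore. PCR is the obvious candidate. Even allowing LongAmp a pessimistic rough rate of one error per 10,000 bases per doubling, 15 cycles would add only about 0.15%, and probably much less. It would need to contribute around a percentage point to change your figure, so it won't materially affect either the total or the error profile. Amplification does remove methylation, so your result describes amplified DNA.

The other consideration is selection. Pass filtering discards poorer reads, and LAST can leave poor ends unaligned. That defines which reads your figure describes, and is handled by reporting the pass and aligned fractions alongside it.

I would quote a per-read error rate of about 7 to 8% for aligned, pass-filtered R9.4 2D reads from PCR-barcoded libraries, giving 7% and 8% for the respective isolates and noting that both flowcells agreed. State the basecaller version and which NanoOK identity measure you used, choosing one that counts insertions and deletions as well as substitutions. No correction for PCR is needed.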